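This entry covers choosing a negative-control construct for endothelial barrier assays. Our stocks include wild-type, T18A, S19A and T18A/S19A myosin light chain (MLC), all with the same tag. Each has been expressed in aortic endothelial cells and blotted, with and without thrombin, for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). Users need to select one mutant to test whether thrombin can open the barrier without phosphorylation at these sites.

1. Read the blots expecting #3674 bands from both wild type and S19A, and none from T18A or T18A/S19A. Despite its label, this antibody binds S19A carrying only pT18, so that band is no reason to discard the stock.
2. Expect pS19 bands from wild type and T18A. A blank S19A lane says nothing about T18, which Rho-kinase can still phosphorylate.
3. Rerun the lysates, with a vector control, on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2, because ordinary gels cannot count phosphates. To aid transfer, soak for 30 minutes in transfer buffer with 2 mM EDTA, then 15 minutes without.
4. Probe parallel blots with all three antibodies. The S19A phospho signal should align with the middle, one-phosphate form of tagged wild type.
5. Choose T18A/S19A for the barrier assay, because either single mutant can still support barrier disruption.
6. Validate each new mutant and assay, since native lysates and immunofluorescence can make #3674 appear strictly di-phospho-specific. The pattern is known from porcine aortic endothelium, so repeat these checks in other cells.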